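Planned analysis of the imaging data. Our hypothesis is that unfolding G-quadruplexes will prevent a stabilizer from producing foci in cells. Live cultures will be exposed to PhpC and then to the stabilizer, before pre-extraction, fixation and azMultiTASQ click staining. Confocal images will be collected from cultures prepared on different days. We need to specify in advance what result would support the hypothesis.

Most people would first check whether doubly treated cells have fewer foci than cells given only stabilizer. That test can fail even when the hypothesis is true, because PhpC alone may multiply counts by about one and a half in the nucleus and four to five in the cytoplasm. These sizes are tentative, so we will measure and report the shift ourselves.

We will instead compare two fold changes. The first is stabilizer divided by vehicle. The second is the double treatment divided by PhpC alone. All four arms will run together, with 20 µM PhpC added an hour ahead of a four-hour exposure to the lowest reliably active, subtoxic stabilizer dose.

Using each day's means, separately for nucleus and cytoplasm, we will divide the second fold change by the first and test the logarithm across days. Support requires a clear stabilizer response and a quotient below one. The stabilizer must also add fewer foci in absolute terms after PhpC, and crowding must not have capped the counts. Merely finding no significant rise over PhpC alone will not count as support.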